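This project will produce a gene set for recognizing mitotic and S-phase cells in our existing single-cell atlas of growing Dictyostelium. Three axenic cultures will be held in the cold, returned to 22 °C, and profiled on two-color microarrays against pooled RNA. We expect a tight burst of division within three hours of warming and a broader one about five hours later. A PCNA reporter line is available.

Primary contrast. We will compare 5–7 hours (M/S) with 3 hours (G2 growth), excluding 0–2 hours. Although the first division is tighter, it poorly reproduces the M/S program of undisturbed cells, possibly because of the cold. Transcripts also peak before visible division, so samples surrounding that first burst are rich in growth transcripts. Using them as the M/S group could invert the score.

Procedure.

1. We will collect RNA and count cells hourly from release to 10 hours, confirming when the second division occurs.

2. After normalization, we will discard probes near background. Each gene's linear-scale values will be converted to percentages of its sum over time.

3. Genes whose maximum exceeds their median by more than 1.5 median absolute deviations will be binned by peak hour.

4. Separately, we will cluster the atlas cells and select markers with AUC above 0.8, seeking one cluster enriched for cytokinesis and another for translation and oxidative phosphorylation.

5. Hypergeometric tests will compare every marker set with every hourly bin, using genes measured on both platforms as background. These overlaps will fix the final windows. Annotation cannot settle them, because the 1-hour bin also appears mitotic.

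6. The signature will comprise genes peaking in the M/S window and significantly exceeding the reference, with culture included as a blocking factor. Each cell's score will be their mean standardized expression.

Acceptance checks. The signature must climb before the second division, drop afterward, and not be dominated by ribosomal genes. We will validate it with the PCNA line, since the clusters helped select the windows and cannot provide independent confirmation.

Limitations. The timings have limited support, and this contrast has not been benchmarked as a classifier. Changing the strain, medium or synchronization will require new windows. Roughly 30% of cells may score high, probably including late-G2 cells, so we will not report that fraction as actively dividing.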